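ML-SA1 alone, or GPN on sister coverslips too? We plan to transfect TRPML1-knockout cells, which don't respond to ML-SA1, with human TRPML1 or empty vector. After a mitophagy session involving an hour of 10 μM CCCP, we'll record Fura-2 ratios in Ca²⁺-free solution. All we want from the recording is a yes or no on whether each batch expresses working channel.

**Best answer:** Uneven dye loading needn't trouble you, since you are recording ratios.

Your pretreatment does act on the channel you'll be stimulating. A gate that has become easier to open can pass a bigger burst from a smaller supply, so peak height can mislead about content. With CCCP, oxidant activation of TRPML1 lowers the GPN response yet raises the ML-SA1 peak, even in overexpressing cells, probably because gating outweighs a partial leak.

That may well happen in your dishes, but it only misleads someone who interprets the size of the peak. You are scoring its presence. Oxidants cannot sensitize a channel that isn't there, and batches that have it should respond all the more clearly.

Use ML-SA1 alone at your usual dose, and score each batch against the empty-vector cells. GPN would add nothing to that decision.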